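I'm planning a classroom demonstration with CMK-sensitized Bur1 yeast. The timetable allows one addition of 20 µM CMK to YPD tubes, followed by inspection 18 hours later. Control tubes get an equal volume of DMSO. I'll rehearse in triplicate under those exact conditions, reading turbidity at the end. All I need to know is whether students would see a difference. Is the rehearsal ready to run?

Solvent toxicity is the usual worry, but your matched DMSO tubes cover that. More interesting is the long wait after one dose, during which an early effect can vanish. T cells with weak and strong receptors, for instance, can reach the same level of an activation marker overnight despite differing at four hours. Similarly, Bur1 inhibition in liquid can fade within about a cell cycle, probably through new kinase synthesis and loss of free drug. Labs vary on this, but it can make a sensitive strain seem insensitive.

That error arises only if you use the endpoint to infer what happened earlier. You're asking what the tubes look like at 18 hours, and you're measuring exactly that. If recovery erases the difference, "students won't see one" is the correct answer. Run the rehearsal as written, and let it show what happens in your hands.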